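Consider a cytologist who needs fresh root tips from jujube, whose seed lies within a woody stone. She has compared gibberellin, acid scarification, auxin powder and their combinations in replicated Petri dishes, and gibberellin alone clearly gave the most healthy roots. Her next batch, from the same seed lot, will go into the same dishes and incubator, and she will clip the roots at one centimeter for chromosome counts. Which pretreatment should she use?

You will remember that a dish winner can disappoint when stony seed is sown in watered, draining soil, perhaps because the hormone washes away before enough enters. That is when we retest the combinations in production containers before dropping scarification. But look at where her seeds will germinate. They stay in dishes until she harvests the roots, so her screen has already reproduced her working conditions. She should use gibberellin alone at the dose that performed best and get on with counting chromosomes. A soil trial would answer no question she has.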